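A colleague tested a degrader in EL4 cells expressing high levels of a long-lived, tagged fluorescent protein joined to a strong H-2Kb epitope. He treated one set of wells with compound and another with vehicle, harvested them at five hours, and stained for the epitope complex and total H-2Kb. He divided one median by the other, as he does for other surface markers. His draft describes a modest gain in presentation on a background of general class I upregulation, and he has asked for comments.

Class I molecules need suitable peptides to leave the endoplasmic reticulum efficiently and stay stable, and those peptides appear to be in short supply. A degrader releases peptides from many hours' worth of protein at once. With an abundant antigen and a strong epitope, this can add H-2Kb complexes to the surface.

The draft's main weakness is therefore its denominator. Dividing by total H-2Kb shrinks the induction by whatever factor the total rose. Nor can a single allotype establish general upregulation. I recommend the following repeat.

1. Compare degrader with vehicle in the expressing line, parental EL4 cells and cells expressing untagged antigen. Abundance and presentation of the untagged antigen should not change.
2. Sample from about 30 minutes to a day. Presentation can peak near two hours and fade as the antigen runs out.
3. Measure antigen, the specific complex, total H-2Kb and total H-2Db, using allotype-specific antibodies.
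4. Subtract the fluorescence of stained parental cells from the complex signal. Calculate the degrader-dependent percentage as 100 × (1 − untreated/treated), and report each total separately.
5. Read the pattern. A rise confined to H-2Kb in cells with degradable antigen supports increased peptide supply. A rise in parental cells indicates an antigen-independent drug effect. If both allotypes rise only in expressing cells, consider additional epitopes or consequences of losing the target.

To distinguish stored protein from new synthesis, he could use inducible expression. He would withdraw the inducer, confirm that the transcript has fallen and add degrader, then compare this with starting induction and degradation together.

Evidence for a rising total is narrow, and peptide limitation is an inference, so he needs his own measurement of the size. Totals may stay flat if peptide supply is already saturating.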